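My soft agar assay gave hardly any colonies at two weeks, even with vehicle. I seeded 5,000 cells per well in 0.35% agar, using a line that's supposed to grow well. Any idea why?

My first suspect is agar that was too hot when the cells went in. Look at the wells under the microscope: dead single cells suggest damage at plating, while small, bright clusters suggest slow growth.

1. The agar was too hot. Equilibrate it to about 40°C in a water bath, mix with warm cells and plate immediately. Low-melting agarose is more forgiving because you can hold it at 37°C.
2. They need longer. Many lines take three to four weeks, so keep these plates if you see clusters.
3. The gel was underfed or dried out. Use 2x medium so both layers end up at 1x with full serum, add about 200 µl per six-well-plate well twice weekly, and fill spare wells with water.
4. The density was too low. Try 5,000, 10,000 and 20,000 healthy, log-phase cells per well over a 0.5 to 0.6% base.
5. The vehicle is toxic. Keep DMSO at or below 0.1% and include untreated wells.

Next time, plate some of the same suspension on plastic and run a reliable line such as HeLa in agar alongside. If both lines fail only in agar, fix the agar or handling. If yours alone fails, test for mycoplasma, thaw an early passage and check that its reputation is for anchorage-independent growth specifically.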